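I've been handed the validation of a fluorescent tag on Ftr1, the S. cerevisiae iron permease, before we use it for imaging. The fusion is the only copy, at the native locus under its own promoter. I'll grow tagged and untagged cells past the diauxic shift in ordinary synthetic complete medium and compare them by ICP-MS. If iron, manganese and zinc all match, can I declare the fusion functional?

Overexpression is the standard objection to a fusion, and the single native-promoter copy answers it.

But would this test look any different if the protein were dead? All three readouts are nutrients under feedback control, and such levels may hold firm when one route of entry fails. Matching iron could conceal a useless permease, and I can't count on manganese or zinc rising in compensation. We might go on to film a protein that transports nothing.

Indeed, even deleting FTR1 can leave all three unchanged in medium like mine, along with copper and cobalt. What can rise is molybdenum, by up to about twofold. Why is unknown, and the finding isn't broadly confirmed. Elsewhere, impaired uptake lowers iron or copper.

So a match wouldn't justify the claim. I'll add Mo, Cu and K to the panel, and include ftr1Δ and iron-limited wild type, with four cultures of each. If those controls gain Mo and the tagged strain doesn't, with Fe and Cu also normal, I'll have real support. High Mo in the tagged strain would mean possible iron deficiency whatever its iron reads, and low Fe or Cu would also need following up. I'd check glycerol growth, with and without iron or copper, in case I'd picked a clone with defective mitochondria. Either way, I'll require wild-type growth under iron chelation before signing off.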